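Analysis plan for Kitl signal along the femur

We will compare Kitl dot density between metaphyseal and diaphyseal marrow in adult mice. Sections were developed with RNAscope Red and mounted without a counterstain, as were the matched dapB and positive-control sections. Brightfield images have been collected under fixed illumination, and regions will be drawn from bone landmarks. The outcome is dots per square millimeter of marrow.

Dots will be counted directly in the brightfield images. Marrow needs additional TRITC/Cy3 imaging when densely packed nuclei, darkened by hematoxylin, obscure the red product. Our sections received no hematoxylin, so the dots lie on a pale background and that source of undercounting is absent.

After confirming RNA preservation with the positive control, we will set color and size thresholds from dapB and apply them throughout. We will divide each region's count by its marrow area and compare the two regions within each mouse.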